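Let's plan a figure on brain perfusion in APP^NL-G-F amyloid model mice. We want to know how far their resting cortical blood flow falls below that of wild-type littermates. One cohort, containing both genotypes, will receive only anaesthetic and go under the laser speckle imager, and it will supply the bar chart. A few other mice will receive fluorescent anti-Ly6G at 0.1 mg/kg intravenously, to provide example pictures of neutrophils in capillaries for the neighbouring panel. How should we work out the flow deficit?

Start by tracing which animals supply the flow numbers. In anaesthetised mice of this model, a labelling dose of anti-Ly6G raises cerebral flow, with no rise detected in wild-types, so recording after injection can hide part of the deficit. Results differ between labs, so if you ever record from labelled mice, check their flow change against vehicle. Today, though, our labelled mice supply only pictures, and an antibody cannot affect animals that never receive it. We compare the two genotypes in the speckle cohort as usual and report that difference.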